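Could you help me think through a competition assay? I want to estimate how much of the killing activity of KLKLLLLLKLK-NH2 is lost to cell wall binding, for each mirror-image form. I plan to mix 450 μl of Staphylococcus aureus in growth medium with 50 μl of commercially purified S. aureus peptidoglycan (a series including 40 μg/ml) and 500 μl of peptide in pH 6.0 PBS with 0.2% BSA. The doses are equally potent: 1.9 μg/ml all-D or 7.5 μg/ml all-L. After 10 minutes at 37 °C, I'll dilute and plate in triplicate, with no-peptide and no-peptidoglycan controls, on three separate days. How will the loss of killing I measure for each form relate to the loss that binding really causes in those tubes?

Only the all-L peptide is readily cleaved by ordinary proteases, so any enzyme left in the peptidoglycan could mimic binding for that form. It would need to destroy a good share of roughly 6 μM peptide within minutes, however. Purified peptidoglycan has normally been through harsh extraction and extensive washing, and even 0.1% active protease in 40 μg/ml would be only about 1 to 2 nM. That trace would be working below the optimal pH of enzymes such as trypsin, with 1 mg/ml BSA and the medium's peptides competing for it. Meaningful digestion in 10 minutes is unlikely.

The loss of killing you measure should therefore closely reflect the loss caused by binding to the added peptidoglycan, for both forms, within plating and day-to-day error. Calculate log kill against the no-peptide control, then subtract the log kill at each peptidoglycan concentration from that without peptidoglycan. Report each result with its peptide dose, since it describes activity lost at 1.9 or 7.5 μg/ml and is not itself a binding affinity.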